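A band near 33 kilodaltons on a blot marks a clipped form of annexin A2, a protein on the surface of blood vessel cells. Inhibit plasmin, an enzyme that clips it, and the band barely changes. A second enzyme, probably from the culture serum, makes a fragment of almost the same size.

Mice on a balance beam pose a similar puzzle. An animal too unsteady to walk across may clasp the beam and crawl at much the same speed, so its time suggests that nothing is wrong. The mechanisms are unrelated, but each measurement hides a loss because a replacement reaches the same finish.

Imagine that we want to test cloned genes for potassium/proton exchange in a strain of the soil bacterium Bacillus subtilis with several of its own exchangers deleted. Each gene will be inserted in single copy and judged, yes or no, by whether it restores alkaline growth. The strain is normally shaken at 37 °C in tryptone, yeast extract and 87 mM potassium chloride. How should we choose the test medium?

The deletions remove one defence, much as the inhibitor removes one enzyme, and growth cannot reveal whether another has stepped in. In E. coli lacking the exchanger genes nhaA, nhaB and chaA, added potassium permits growth at pH 8.0, probably through remaining transporters. If Bacillus behaves likewise, controls will grow and useful genes will look marginal. That is only a suspicion, so it needs a pilot.

Start from what works in E. coli: omit potassium chloride, buffer at pH 8.0 with 100 mM HEPES–Tris, and read at 24 hours. Keeping the salt and moving to pH 8.5 can lose real positives there. In Bacillus, compare empty vector, a sodium/lithium-only exchanger and a known potassium exchanger, with and without the salt, in small steps from pH 7.5 to 8.5. Negatives that grow only with added potassium would confirm the suspicion. Provided all strains grow at pH 7.0, choose the mildest condition in which the positive grows and both negatives fail.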